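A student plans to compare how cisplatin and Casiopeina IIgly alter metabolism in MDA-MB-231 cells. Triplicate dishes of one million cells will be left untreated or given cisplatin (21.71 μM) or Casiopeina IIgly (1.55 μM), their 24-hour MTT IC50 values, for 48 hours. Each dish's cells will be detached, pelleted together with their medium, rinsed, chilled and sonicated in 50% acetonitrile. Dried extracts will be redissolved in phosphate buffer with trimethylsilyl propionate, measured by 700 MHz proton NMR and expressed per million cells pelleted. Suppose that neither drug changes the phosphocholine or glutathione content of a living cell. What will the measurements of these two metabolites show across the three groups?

Let's start with what lands in the pellet. These doses halve the MTT signal at 24 hours, and we are exposing cells for twice that long. MTT loss can reflect arrest or reduced metabolism, but with these cytotoxic drugs we should expect substantial death by 48 hours. Spinning down the medium too collects floating dead cells along with living ones.

Now we follow the metabolites. Phosphocholine and glutathione are small and soluble, so they escape from cells with damaged membranes and are discarded with the supernatant and rinse. Apoptotic cells can export glutathione even earlier. Those cells still enter our count, and trimethylsilyl propionate cannot correct for that. A few percent dead would hardly matter, but tens of percent is plausible here. As a rough illustration, if 40% of counted cells are empty, we read 60% of the true living-cell content.

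So we expect both metabolites to look lower in both drug groups than in untreated cells, falling roughly together and furthest with whichever drug leaves more dead cells. Matching 24-hour IC50 values doesn't equalize that fraction. We should wash away floaters, measure viability at harvest and normalize to viable cells, ideally using a shorter or sublethal exposure.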